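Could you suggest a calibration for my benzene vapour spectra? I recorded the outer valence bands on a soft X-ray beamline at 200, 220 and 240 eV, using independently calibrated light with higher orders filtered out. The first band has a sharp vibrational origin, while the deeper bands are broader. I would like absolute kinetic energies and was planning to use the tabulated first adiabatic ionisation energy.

Your plan is sound. An origin becomes a doubtful reference when the photon excites a core resonance, because nuclear motion before the decay can redistribute vibrational intensity until the origin cannot be identified. One then calibrates on whichever band best retains its envelope. Your highest photon energy, however, is some 45 eV below benzene's carbon 1s resonance near 285 eV. You are measuring direct photoionisation, with no core-excited intermediate to reshape the band.

Go ahead as follows.

1. Fit the origin in each spectrum, allowing for its vibrational neighbours and the instrumental width, to obtain KE_origin.
2. Take the tabulated adiabatic ionisation energy, IE, and calculate Δ = (hν − IE) − KE_origin.
3. Add Δ to that spectrum's entire kinetic energy axis. Treat the three spectra separately, since the analyser offset may depend on its settings.
4. Combine the uncertainties of the photon energy, the fit and the tabulated value.

There is no need to search the broader bands for another reference. They would only give you a less precise position.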